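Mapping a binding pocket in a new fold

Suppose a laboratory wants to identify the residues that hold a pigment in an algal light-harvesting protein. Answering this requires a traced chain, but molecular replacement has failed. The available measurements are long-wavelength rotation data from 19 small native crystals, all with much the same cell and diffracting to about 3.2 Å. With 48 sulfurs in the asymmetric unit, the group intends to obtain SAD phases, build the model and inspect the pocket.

The pocket cannot be interpreted without phases, and the phases may be won or lost during merging. Sulfur changes Friedel-related measurements by only about one part in a hundred. Systematic errors surviving a conventional AIMLESS run can conceal this, so that adequate crystals appear useless.

Begin by pooling everything in phenix.scale_and_merge, which corrects scales locally in reciprocal space and favours anomalous signal in its weighting. The input must be unmerged and share one indexing convention, and Friedel mates must stay separate. Lower minimum_datafile_fraction enough to retain short sweeps.

Judge the data only at this stage. A multiplicity or overall I/σ of several dozen can still be inadequate; several hundred for the former and well over 100 for the latter are safer goals. Make up any shortfall with long, low-dose sweeps.

Next, prepare the intensities in SHELXC, truncate where d″/σ reaches about 1.3–1.4, and search with SHELXD. Trace the pocket once density modification confirms a distinctly high-scoring solution.

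These recommendations rest on little evidence, and XSCALE's relative performance is untested, so compare merges by the maps they produce.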